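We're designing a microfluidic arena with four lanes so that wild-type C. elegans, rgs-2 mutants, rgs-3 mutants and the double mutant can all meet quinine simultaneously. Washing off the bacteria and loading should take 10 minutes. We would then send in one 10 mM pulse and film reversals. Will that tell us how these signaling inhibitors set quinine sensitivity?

Simultaneous delivery still samples only one moment. On plates, the single mutants avoid 10 mM poorly at 10 minutes off food, but by 30 respond normally and are hypersensitive to 1 mM. The double needs roughly 45 minutes for that hypersensitivity and 60 for normal strong-dose avoidance. If your arena preserves this behavior, all three would simply look insensitive.

Count from the first wash, and pulse separate loads of fresh worms at 10, 30, 45 and 60 minutes. Run both 1 and 10 mM, keeping a wild-type lane in every load.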